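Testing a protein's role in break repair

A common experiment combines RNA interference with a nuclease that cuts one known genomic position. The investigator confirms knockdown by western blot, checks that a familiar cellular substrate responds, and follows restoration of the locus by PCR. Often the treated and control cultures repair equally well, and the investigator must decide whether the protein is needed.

That decision requires evidence from the break itself. A pool too small to maintain an abundant substrate may still supply one site, leaving recruitment merely reduced or delayed.

Collect chromatin before induction, at its end, and throughout repair, including late times. Immunoprecipitate the protein and its local substrate mark, with IgG and total histone controls. Amplify next to the cut and at a distant locus, and verify similar cutting in identically transfected non-targeting cells.

Subtract IgG from each percent-input value. Residual occupancy is the knockdown value divided by the control value at the same time, provided the control is clearly above background. Normalize the mark to histone. For a deacetylase, successful depletion keeps occupancy near background and acetylation high. Late binding with declining acetylation suggests surviving activity.

Unless local function is demonstrably suppressed, conclude only that repair was unchanged at the depletion achieved, then repeat the checks using a knockout, degron, or inhibitor. Evidence for this precaution comes from one engineered locus and defines no universally sufficient level of knockdown.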